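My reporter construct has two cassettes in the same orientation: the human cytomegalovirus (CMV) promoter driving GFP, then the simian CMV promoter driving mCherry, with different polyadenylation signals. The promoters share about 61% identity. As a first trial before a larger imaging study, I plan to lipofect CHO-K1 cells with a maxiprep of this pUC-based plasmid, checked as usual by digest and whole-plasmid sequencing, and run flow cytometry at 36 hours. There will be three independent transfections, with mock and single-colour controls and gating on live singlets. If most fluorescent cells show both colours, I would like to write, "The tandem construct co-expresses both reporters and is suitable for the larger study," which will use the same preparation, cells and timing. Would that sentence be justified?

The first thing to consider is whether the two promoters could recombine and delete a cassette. An overall figure of 61% cannot settle that, since related promoters may share short, closely matching segments. Suppose, then, that they can. The product would keep one hybrid promoter and mCherry while dropping GFP, and it would matter if it became a substantial share of the DNA.

For a rare product to take over, the DNA has to be copied. In your workflow that happens only in the bacteria, and you verify the resulting maxiprep by digest and sequencing. After lipofection, a pUC-based plasmid is expressed and gradually diluted without replicating, so an occasional recombinant formed during those 36 hours stays occasional. Even unexpectedly heavy loss would cost you green cells, and could not manufacture a double-positive majority.

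The cytometry therefore tests the property you need. Both proteins are measured in individual live cells, with controls for spectral overlap and background, across three separate transfections. Your wording promises neither equal expression nor long-term stability, and the imaging study will reuse this preparation under matching conditions.

Yes, if most fluorescent cells carry both colours, you can write that sentence and move on to the larger study.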